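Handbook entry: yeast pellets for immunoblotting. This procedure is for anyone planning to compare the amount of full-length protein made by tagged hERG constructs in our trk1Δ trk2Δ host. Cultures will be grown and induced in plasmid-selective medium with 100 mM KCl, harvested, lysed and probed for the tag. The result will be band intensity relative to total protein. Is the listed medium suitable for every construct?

1. Keep the 100 mM KCl, because it lets cells grow whether or not their channel works.
2. Skip any potassium titration, because you are measuring protein. Titration matters when growth reports function: hERG rescues at 5 and 10 mM but not below 2 mM. That range comes from one strain and differs between labs, so anyone scoring rescue should check it locally.
3. Include empty-vector cells, to identify background bands.
4. Load equal total protein so that bands are comparable, and run the blot as usual.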